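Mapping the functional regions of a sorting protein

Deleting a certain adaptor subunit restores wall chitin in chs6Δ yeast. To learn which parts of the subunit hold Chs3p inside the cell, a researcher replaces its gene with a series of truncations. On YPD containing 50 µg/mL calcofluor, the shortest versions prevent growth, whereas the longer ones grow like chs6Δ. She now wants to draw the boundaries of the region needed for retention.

The boundaries depend on recognizing truncations that release only a little Chs3p, and these can appear fully resistant on YPD. Doubling the dye is unreliable, because disturbed trafficking can then inhibit growth without increasing chitin. Before mapping, repeat the dilution series on synthetic complete agar containing 70 mM potassium phosphate, pH 7.0, and about 50 µg/mL calcofluor, alongside dye-free plates. Evidence for these conditions is narrow, so verify that they separate a known weak suppressor from chs6Δ. Measure chitin in the truncations flanking each proposed boundary before calling any region dispensable.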